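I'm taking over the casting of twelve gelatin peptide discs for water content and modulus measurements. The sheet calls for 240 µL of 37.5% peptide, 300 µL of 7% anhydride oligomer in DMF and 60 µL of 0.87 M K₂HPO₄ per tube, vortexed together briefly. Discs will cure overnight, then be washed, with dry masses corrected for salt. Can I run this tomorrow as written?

Leftover phosphate inflating the dry weights is the first objection anyone would make, and the washing and correction cover it.

What bothers me more is that nothing separates dissolving from reacting. A recipe can be fully soluble at its final concentrations yet pass through an insoluble state on the way. That is harmless when there is time to recover, but a cross-linker starts fastening things in place immediately.

The 0.87 M stock is what creates that state here. It gives a white precipitate where it touches peptide, probably a local salting out, and the oligomer would be reacting throughout. I'd get uneven discs with a depressed modulus, and report the formulation as weaker than it is.

I'll rewrite the sheet tonight. The 60 µL of phosphate goes into the 240 µL of peptide alone. I should expect it to turn white and then recover with thorough mixing, so I'll allow 30 s at minimum and carry on until it is completely clear. The 300 µL of oligomer comes last, with the timer started then, a 5 s vortex and immediate filling. No tube gets oligomer while it is still hazy.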